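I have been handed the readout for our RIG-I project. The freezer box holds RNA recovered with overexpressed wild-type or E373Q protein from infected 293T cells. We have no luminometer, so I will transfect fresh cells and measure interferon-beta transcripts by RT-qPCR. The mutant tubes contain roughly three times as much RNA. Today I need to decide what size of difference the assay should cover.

My first thought was one-third of the activity per nanogram, but that assumes the mutant still catches its viral ligands. Unable to hydrolyze ATP, it apparently gets stranded on host RNA instead. I should prepare for almost no induction.

I will compare equal masses, dilute the wild-type RNA until its response disappears, and define that floor with control pulldowns from infected cells. If E373Q sits there, I will report an upper bound. The expectation comes from reporter assays and the mechanism is inferred, so I will also measure viral RNA in inputs and eluates.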